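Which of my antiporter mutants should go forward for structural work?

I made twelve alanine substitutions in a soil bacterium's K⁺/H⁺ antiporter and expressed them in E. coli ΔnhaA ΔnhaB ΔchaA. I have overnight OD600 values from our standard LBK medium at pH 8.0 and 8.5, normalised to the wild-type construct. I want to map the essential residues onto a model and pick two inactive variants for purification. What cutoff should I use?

Repeat the growth test at pH 8.0 without added KCl before choosing a cutoff, because either dataset could distort your map.

LBK normally contains about 87 mM KCl. That much potassium allows the host to grow at pH 8.0 without your protein, so a dead mutant can look tolerably active. At pH 8.5 the background disappears, but cells with a working antiporter can fail as well, making a dispensable residue look essential. Normalising to wild type fixes neither problem.

1. Prepare 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid per litre, titrated with Tris base to pH 8.0, plus a pH 7.0 version. Use no KCl, NaCl, KOH or NaOH. The nutrients contribute potassium of their own.
2. Include wild type as your known positive, together with empty vector and a Na⁺(Li⁺)-only antiporter, which checks for an effect of sodium contamination.
3. Bring each strain to OD600 1.0 in the neutral version and seed both media at 1%.
4. Give them 24 hours at 37 °C before reading. Your overnight endpoint could mistake a long lag for inactivity.
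5. Require growth of everything at pH 7.0, with wild type growing and both negatives failing at 8.0. If you don't get that, scan pH 7.5–8.5 finely and settle on the mildest value that tells the controls apart. The recipe has not been widely tested, and trace cations vary by lot.
6. Recheck nongrowers against the vector with 87 mM KCl. A substitution may merely have lowered potassium affinity.
7. Verify rescuing variants by acridine orange dequenching in everted vesicles with sodium-free KCl, and include your proposed inactive pair.

Map a residue as a candidate essential site only when its mutant gives no rescue in either medium and still reaches the membrane in normal amounts. Choose your purification targets from that group.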